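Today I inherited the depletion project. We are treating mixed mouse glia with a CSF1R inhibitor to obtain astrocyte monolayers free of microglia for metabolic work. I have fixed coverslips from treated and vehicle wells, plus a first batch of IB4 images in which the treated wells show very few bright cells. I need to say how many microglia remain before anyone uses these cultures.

Ramified microglia on an astrocyte layer can bind so little visible IB4 that they merge with the background, even while round ones shine. An apparently empty field could therefore hold branched survivors, which are exactly what I am meant to find. My vehicle count could be low too. Turning down the threshold would just bring in astrocytes.

I need a marker that sees both forms, so I will stain the remaining coverslips together for Iba1, adjusting from 1:800 until thin branches are clear in vehicle wells. I will add a nuclear stain and keep IB4 in another channel. In at least ten random fields per culture, all imaged alike, every nucleus inside an Iba1-positive body counts. Treated density divided by vehicle density gives the fraction remaining. Round, lectin-bright cells get their own column.

I only know of this problem from qualitative rat staining, and our mouse cells may differ. I will score the vehicle lectin images first, then overlay Iba1 to learn what I missed.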